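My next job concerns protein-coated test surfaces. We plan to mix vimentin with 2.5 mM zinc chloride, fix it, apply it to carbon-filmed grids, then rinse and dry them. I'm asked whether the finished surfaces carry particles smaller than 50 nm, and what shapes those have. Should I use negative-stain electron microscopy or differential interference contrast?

There's a rinse before the measurement, and any selective recovery can hide a whole population. Purifying one kind of bacterial enzyme compartment can miss a second kind in the same cells, though nobody knows why. Zinc-induced vimentin bundles likewise appear on unwashed slides but elude grids, probably because they don't stay attached. Grids would therefore understate assembly in my tube.

However, my question is about the rinsed surface. Bundles may well be lost, but anything that washes away is no part of the finished coating.

Negative staining is the right choice, since light can't resolve shapes this small. I'll stain at the end of the normal rinse, photograph several squares, and report the sizes and outlines of the particles on the film.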